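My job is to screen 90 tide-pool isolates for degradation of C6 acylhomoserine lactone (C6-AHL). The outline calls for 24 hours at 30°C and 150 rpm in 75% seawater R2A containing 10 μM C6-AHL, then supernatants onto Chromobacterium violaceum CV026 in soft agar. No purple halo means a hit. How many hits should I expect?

A hit here is something failing to appear. That kind of test can't tell me what removed the response, so anything else in the tube that removes it will count as biology.

Besides bacteria, my tubes hold seawater R2A, and a day in that medium can cancel the CV026 response to this much AHL with no cells at all. So I should expect up to 90 hits, with any real degraders hidden among them. The reason isn't known, so I can't assume that adding buffer would fix it.

I'll grow the isolates in R2A, then pellet 0.5 mL of each, wash once, and resuspend in 0.5 mL of phosphate-buffered saline (PBS) with 10 μM C6-AHL for the incubation. Probably only a minority will then be positive. I'll try cell-free PBS with AHL first, include it again in the screen, and score nothing unless it gives a strong halo.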